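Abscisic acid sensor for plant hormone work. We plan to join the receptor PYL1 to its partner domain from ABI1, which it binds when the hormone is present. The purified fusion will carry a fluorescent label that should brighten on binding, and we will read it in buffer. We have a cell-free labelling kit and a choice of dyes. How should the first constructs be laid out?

Borrowing double labelling from antibody sensors can backfire. In FRB-FKBP12 rapamycin sensors, a second dye in the linker lowers the fold response, and FRB, richer in tryptophan, works better first. Neither preference is established for this plant pair.

1. Start with one N-terminal ATTO520, a short flexible spacer, an unlabelled linker and the more tryptophan-rich domain first, following the rapamycin design.
2. Also build the reverse order, because tryptophan count may not predict the winner.
3. Measure both together at equal concentration, dividing fluorescence with saturating hormone by fluorescence with solvent alone.
4. Keep the order with the larger ratio.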